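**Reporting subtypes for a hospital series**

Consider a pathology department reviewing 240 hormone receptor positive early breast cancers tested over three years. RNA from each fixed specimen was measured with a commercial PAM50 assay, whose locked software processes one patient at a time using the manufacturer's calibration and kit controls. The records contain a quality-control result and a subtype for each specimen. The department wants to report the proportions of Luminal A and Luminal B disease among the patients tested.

Breast tumour expression profiles form overlapping groups, so many specimens correlate nearly as well with a second centroid as with the first. This becomes a source of irreproducibility when a research pipeline centres genes on a randomly sampled set of tumours. Resampling nudges the centre and changes roughly 5% of assignments. Such pipelines benefit from a second pass, centred on the equally weighted mean of the cohort's subtype means.

In this department, however, the calibration is fixed and each patient is processed independently. No other tumour in the series enters the calculation, and analysing the same data file again returns the same subtype. The reported calls should be counted as they stand.

1. Assemble the reports and confirm that the assay was run according to its instructions.
2. Exclude specimens that failed quality control, and state how many there were.
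3. Retain one result per patient, using a rule chosen beforehand for repeat tests or multiple tumours.
4. Count each subtype, including any non-luminal results.
5. Calculate each proportion as p = n / N, where n is the subtype count and N is the number of patients with valid results. Give a 95% binomial confidence interval, such as the Wilson interval.
6. Report the assay version and the criteria by which patients were referred for testing.

Building a new reference from these specimens would do harm. A hormone receptor positive series contains few Basal-like tumours, so it cannot provide a sound centre for the full range of subtypes. Recentring would also discard the calibration under which the assay was validated.

The ordinary limits of measurement still apply. A second tissue block from a borderline tumour may give another result, and the proportions describe only the kinds of patient referred. Neither limit is a reason to reclassify the series.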